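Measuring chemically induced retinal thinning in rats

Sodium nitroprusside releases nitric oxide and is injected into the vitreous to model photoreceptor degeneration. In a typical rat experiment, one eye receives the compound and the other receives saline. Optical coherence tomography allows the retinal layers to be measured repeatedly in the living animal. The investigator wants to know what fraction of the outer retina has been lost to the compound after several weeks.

Measure each eye against its own pretreatment scan, and randomize separate rats to saline in both eyes. Calculate loss as 1 − final/initial thickness, then subtract the control rats' mean loss from that of the dosed eyes, using one value per animal. Analyze the dosed rats' saline eyes likewise, as an outcome. Limited evidence from ground squirrels indicates that nitroprusside can injure the opposite retina, in which case a comparison between sides cancels real damage. Analyzing the saline eyes checks whether this also happens in your rats.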